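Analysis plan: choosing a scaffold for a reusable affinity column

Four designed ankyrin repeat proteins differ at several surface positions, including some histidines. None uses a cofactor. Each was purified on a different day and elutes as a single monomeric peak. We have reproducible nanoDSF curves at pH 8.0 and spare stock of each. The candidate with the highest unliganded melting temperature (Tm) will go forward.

Ranking the present curves could reward accidental metal binding, since surface histidines can retain zinc that raises Tm. How often this matters is unknown, so we will test each candidate.

Half of each stock, and its buffer, will receive one hour with buffer-equilibrated Chelex at 50 mg/mL. After removing the resin and matching pH and concentration, we will melt both halves in triplicate. Wherever Tm(untreated) − Tm(treated) clearly exceeds scatter, we will check that 1 mM EDTA reproduces the drop and one equivalent of zinc reverses it. Treated values will determine the ranking.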